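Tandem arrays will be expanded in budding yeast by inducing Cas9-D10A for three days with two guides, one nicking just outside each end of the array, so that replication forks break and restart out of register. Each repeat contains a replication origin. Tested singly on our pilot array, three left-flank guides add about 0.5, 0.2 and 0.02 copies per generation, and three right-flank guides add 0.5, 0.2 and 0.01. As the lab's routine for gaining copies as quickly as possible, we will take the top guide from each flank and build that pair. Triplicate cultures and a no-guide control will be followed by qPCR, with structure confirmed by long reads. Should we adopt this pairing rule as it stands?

Three days is perhaps 20 to 30 generations, so either top guide alone should add 10 to 15 copies if its rate holds. The pairing rule hopes for about twice that, which requires each nick to work as well with its partner as without it.

I first need to know whether forks reach both nicks from the useful direction. With an origin in every repeat, they should run outward through both ends, and the matching single-guide rates fit that. Measurement also looks adequate, since a gain of ten copies should show by qPCR on a modest array, and long reads will check that the copies are tandem.

What does a broken fork need next? Its end must be resected, invade a repeat out of register on an intact template, and copy onward into the flank. With one guide, the rest of the locus stays anchored and the sister can supply that template. With two, outward forks can break at both ends in the same S phase. If the nicks are on the same parental strand, one sister's array can be cut loose at both ends. If they are on opposite strands, both sisters can break, leaving each to repair from a damaged partner.

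Could those coincidences be too rare to matter? A gain of 0.5 copies per generation doesn't give me the breakage frequency, because one event may add several copies and in-register repair adds none. But if each side broke in half of S phases, both would break in about a quarter, and repair lasting an hour or more gives them ample time to overlap. Choosing the strongest guides probably maximises that overlap. The pair could then cause contraction or arrest and gain less than one guide alone, while a weaker partner might interfere less. Beating the no-guide control would reveal none of this.

I won't adopt the rule as it stands. On the pilot array I'll compare the top pair and the two strong-plus-intermediate pairs against each top guide alone, and make the routine whichever gains most copies over the three days.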